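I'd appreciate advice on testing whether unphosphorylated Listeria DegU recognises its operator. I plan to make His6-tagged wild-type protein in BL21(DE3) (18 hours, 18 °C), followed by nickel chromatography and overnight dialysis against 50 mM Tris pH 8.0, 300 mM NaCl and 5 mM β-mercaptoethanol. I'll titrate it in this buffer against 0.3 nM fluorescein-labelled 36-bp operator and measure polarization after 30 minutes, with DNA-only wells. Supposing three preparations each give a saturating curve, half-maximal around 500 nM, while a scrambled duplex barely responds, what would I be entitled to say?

Let's start with the host, where acetyl phosphate or a noncognate kinase could phosphorylate DegU. Aspartyl phosphates on response regulators generally last seconds to hours, and we then run a column and dialyse overnight without a donor. Cold slows hydrolysis, so traces could survive. But for a 1% remnant to explain our curve, it would need roughly 5 nM affinity in 300 mM salt and similar survival in all three preparations. That is possible but unlikely.

Next we ask whether the His tag, leached nickel or fluorescein could make protein stick to the probe. That should affect a similarly labelled scrambled duplex too, as would viscosity or scattering, and it barely responds. Dialysis removes imidazole, Tris holds the pH, and mercaptoethanol keeps cysteines reduced without supplying phosphate. The salt weakens electrostatic binding, so our number belongs to this buffer. At 0.3 nM, the probe cannot appreciably deplete the protein.

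We can therefore say that His-tagged DegU binds its operator sequence-selectively without a phosphorylation step, supporting recognition by the unphosphorylated protein, with an apparent dissociation constant near 500 nM. That value may include dimerisation and any inactive protein, and says nothing about how much phosphorylation would strengthen binding. A Phos-tag gel or phosphoacceptor mutant would directly support the assignment.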